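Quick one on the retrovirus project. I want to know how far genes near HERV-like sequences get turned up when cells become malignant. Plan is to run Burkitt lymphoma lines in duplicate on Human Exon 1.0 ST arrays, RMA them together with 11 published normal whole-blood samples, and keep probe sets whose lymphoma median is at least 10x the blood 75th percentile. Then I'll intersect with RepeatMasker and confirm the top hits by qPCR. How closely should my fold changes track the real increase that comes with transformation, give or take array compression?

Your reference is whole blood, where B cells make up only roughly 2–5% of leukocytes, while the Burkitt lines are pure B lineage. A B-cell-specific gene that never changes during transformation could therefore look roughly 20–50 times higher, enough to pass your 10x filter. Germinal-centre and normal proliferation genes will also score, since blood barely expresses them. So your fold changes won't reliably track transformation, and the error can far exceed array compression. RepeatMasker won't remove these hits, and qPCR against blood would just confirm them. I'd use sorted tonsillar germinal-centre B cells as the reference for both arrays and qPCR, processed alongside your lines, ideally with activated B cells too.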